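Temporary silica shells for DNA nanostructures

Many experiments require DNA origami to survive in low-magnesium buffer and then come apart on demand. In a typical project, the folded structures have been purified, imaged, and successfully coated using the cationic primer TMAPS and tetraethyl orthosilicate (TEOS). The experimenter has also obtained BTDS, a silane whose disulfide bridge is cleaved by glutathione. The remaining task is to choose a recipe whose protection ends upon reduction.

Replace all the TEOS with BTDS. A blend can resist glutathione even when BTDS is in severalfold excess, probably because TEOS forms a permanent network before much of the bulky, slower silane joins it. The feed ratio therefore does not predict how the shell behaves.

BTDS alone needs more precursor and more time. Calculate moles of silane as origami concentration × volume × nucleobases per origami × molar excess. For individual structures at 50 nM, prime with a sixfold excess of TMAPS, add undiluted BTDS at 125-fold excess, and rotate for four days. The TEOS schedule of 15-fold excess for six hours is insufficient. Increase dose and time until the unreduced shell protects your structure.

The evidence on blends is narrow and results differ among laboratories, so verify your own preparation. Incubate portions with and without fresh 10 mM glutathione for three hours, wash, and transfer to magnesium-free Tris-acetate-EDTA for at least three hours. Include bare and TEOS-coated controls. On gels or micrographs, only bare and reduced BTDS samples should disintegrate.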